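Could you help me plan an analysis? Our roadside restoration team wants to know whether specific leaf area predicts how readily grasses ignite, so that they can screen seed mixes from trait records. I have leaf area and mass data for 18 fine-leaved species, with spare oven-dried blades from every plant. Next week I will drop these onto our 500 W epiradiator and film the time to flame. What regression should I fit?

A hasty regression could suggest that specific leaf area is irrelevant simply because every sample lit on landing. Fine, dry grass touching a 500 W disc can ignite instantly, leaving you to model little more than your own hand movements.

Secure a measurable delay first. Mount 2-mm wire mesh about 1 cm over the disc, aiming for a thermocouple reading of 370–400 °C on the bare mesh and steady vertical airflow of 0.1 m/s. Prepare 0.2 g portions cut to 2 cm.

Those settings have not been widely validated, so try your thinnest and thickest blades beforehand. Move the mesh up if flames are immediate, or down if anything merely smoulders, then lock it in place.

Record at 25 frames per second, timing from placement to first flame. Expect a second to a few seconds, and check that values do not bunch near your timing limit.

Then regress species mean delay on specific leaf area, and test its predictions on species left out of the fit. Tell the team that this describes dry leaves only. Judging how whole plants burn requires whole-plant tests.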